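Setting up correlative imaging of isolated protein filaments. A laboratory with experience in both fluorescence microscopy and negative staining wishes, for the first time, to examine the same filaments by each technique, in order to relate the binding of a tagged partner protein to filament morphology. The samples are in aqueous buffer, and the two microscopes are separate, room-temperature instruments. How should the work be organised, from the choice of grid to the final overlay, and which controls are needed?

Image fluorescence first, with the filaments hydrated on a finder grid, then stain and relocate them by TEM. Uranyl stain and drying largely destroy the fluorescence.

1. Choose 200 mesh gold finder grids with carbon/Formvar, since gold tolerates buffer and Formvar withstands handling. Glow discharge for about 30 seconds.
2. Establish a dilution giving a few separate filaments per square. If possible, label the filaments in a second colour so that undecorated ones are visible.
3. Bind the partner in solution, adsorb for 30 to 60 seconds and rinse in HEPES buffer, as phosphate precipitates uranyl. Add 100 nm multicolour fluorescent beads, aiming for ten or more per field.
4. Mount the grid in buffer, film towards the coverslip, with a thin spacer. Record an overview including an asymmetric landmark, then five to ten squares at high magnification. A water immersion objective helps with working distance.
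5. Add buffer to float the grid free, since pulling it off tears the film. Stain immediately with 1 to 2% uranyl acetate.
6. Map the same squares by TEM, then collect overlapping images linking the beads to detailed filament views.
7. Check for mirroring and register using the beads in ec-CLEM or BigWarp. Estimate error from beads excluded from the fit. Around 50 to 100 nm is realistic, enough to assign binding to segments but not subunits.

The essential controls are filaments without partner for background and bleed-through, partner alone for sticking and aggregation, and tag alone or excess unlabelled partner for specificity. Also stain a grid directly to reveal damage from mounting and illumination. Score morphology before viewing the overlay.

Loosely attached filaments may shift or clump as the grid dries, which beads cannot correct, so check that the pattern of neighbouring filaments matches in both images. If it does not, try longer adsorption or a polylysine coating. Depositing in about 1% gelatin can hold cellulose nanocrystals in place, but would probably interfere with the negative stain your filaments need.

If the partner dissociates during imaging, try 0.1% glutaraldehyde for a few minutes, quench with glycine and compare with unfixed filaments. If carbon quenches the signal, adsorb to the Formvar face or use a brighter dye. Rehearse with beads alone first, because grid recovery is the step most likely to fail.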